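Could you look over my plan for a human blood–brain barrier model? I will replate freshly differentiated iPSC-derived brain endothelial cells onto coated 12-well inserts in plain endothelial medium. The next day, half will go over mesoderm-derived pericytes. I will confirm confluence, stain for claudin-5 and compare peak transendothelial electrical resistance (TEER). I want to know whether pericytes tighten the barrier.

Add the ROCK inhibitor Y-27632 at 10 µM for the first 24 hours. Without it, monocultures reach about half their peak TEER, even when confluent and normally stained. Pericytes restore that loss, probably by relieving plating stress, but add nothing detectable to treated cells.

Split one cell pool four ways, with and without inhibitor and with and without pericytes, and measure daily for a week. If the gain vanishes with inhibitor, report it as dependent on plating conditions. If it survives, conclude that your pericytes tighten the barrier further.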